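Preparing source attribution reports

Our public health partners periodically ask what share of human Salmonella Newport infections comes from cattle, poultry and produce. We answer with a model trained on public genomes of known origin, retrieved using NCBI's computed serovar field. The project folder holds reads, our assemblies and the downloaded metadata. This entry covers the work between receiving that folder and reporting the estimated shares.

1. **Retype every isolate.** Run SeqSero2 locally, SISTR on assemblies and bettercallsal on reads. This matters most, because even SeqSero2 may contradict its own stored calls for around one genome in twenty. Conflicts tend to favour one relative, which the model could mistake for a source signature.

2. **Keep the calls apart.** Give separate columns to the stored call, each local tool, and SISTR's antigen, cgMLST and overall results. Merging hides disagreements.

3. **Compare every pair of columns.** Divide matching calls by isolates compared. Group conflicts by alternative serovar and antigen to expose systematic shifts, tallying incomplete formulas separately. Most apparent bettercallsal errors may disappear against local calls.

4. **Set aside probable mixtures.** Look for multiple bettercallsal serovars with SISTR quality warnings. SeqSero2 can join antigens from two strains and name a third serovar.

5. **Add references for each alternative.** Prefer laboratory-confirmed ones, since their names anchor the next steps.

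6. **Build a tree of the disputed locus.** Use fliC or fljB for H antigens and rfb for O antigens. Include references and undisputed Newport to see which the disputed isolates join.

7. **Cluster cgMLST allele profiles, then pangenome gene content.** These show whether the separation extends across the genome. Do not substitute SISTR's cgMLST label, which names the nearest reference and can call an antigenically different relative Newport.

8. **Decide by group.** Relabel or exclude when local calls, tree and clustering agree against the database, whatever the cgMLST label says. If only genome similarity supports renaming, mark the group unresolved. Newport has several lineages, so divergence alone is insufficient.

9. **Fit the model with and without unresolved groups.** This shows whether the shares depend on them. Confirm representatives with antisera where possible.

10. **State the limits.** Report your own concordance, since the rough rate above has narrow support and no laboratory confirmation. Avoid claiming accuracy, because bettercallsal's reference names also come from NCBI. Note that the search missed any Newport filed under other names.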